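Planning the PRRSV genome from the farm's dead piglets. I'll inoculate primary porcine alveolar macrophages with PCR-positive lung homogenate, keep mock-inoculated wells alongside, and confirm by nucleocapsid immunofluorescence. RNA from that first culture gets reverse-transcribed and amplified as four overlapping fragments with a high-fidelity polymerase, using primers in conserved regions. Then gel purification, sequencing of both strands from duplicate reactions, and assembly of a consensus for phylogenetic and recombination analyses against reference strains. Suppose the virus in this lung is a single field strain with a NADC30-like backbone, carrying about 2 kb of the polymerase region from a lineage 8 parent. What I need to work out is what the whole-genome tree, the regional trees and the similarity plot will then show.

If I picture myself as this virus, my worst stretch is probably the wait in a dead piglet, where warmth erodes infectivity. That could make isolation fail, but it doesn't rewrite my sequence. Once in the well, I meet an alveolar macrophage bearing CD163, the same cell type I was using in the lung. I enter, copy my RNA and release progeny within roughly half a day, completing only a few cycles before harvest.

Could those cycles change what gets sequenced? My polymerase makes errors, but each new one starts in a tiny share of the population and would need an enormous advantage to reach the consensus so quickly. Primary macrophages exert little pressure to adapt, and with a single strain there is no second lineage to take over. I might expect zero to a few changed bases, whereas the two parents should differ at roughly 200 sites across 2 kb. Culture cannot plausibly erase or create that signal.

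As extracted RNA, I could be copied by an enzyme that switches templates, but every available template carries the same mosaic, so switching just rebuilds it. The consensus should therefore represent the virus in the lung.

I expect the whole-genome tree to place the isolate with the NADC30-like strains in lineage 1, since about 87% of its 15 kb has that ancestry, perhaps on a longer branch or towards the edge of the group. Trees from either flank, including ORF5, will also put it there, while the tree for the 2 kb segment will put it in lineage 8. The similarity plot will show the NADC30-like reference highest along most of the genome, with lineage 8 overtaking it across that polymerase segment. The two crossovers mark the approximate breakpoints, blurred by window size and local conservation, and I would use them to set the boundaries for the regional trees.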